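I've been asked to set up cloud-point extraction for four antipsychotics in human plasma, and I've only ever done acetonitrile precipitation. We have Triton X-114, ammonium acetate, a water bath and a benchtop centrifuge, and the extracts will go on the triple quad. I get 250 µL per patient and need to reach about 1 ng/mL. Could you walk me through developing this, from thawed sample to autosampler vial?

I'd start with about 2% Triton X-114 at alkaline pH. Warming separates out a small surfactant phase that carries the drugs. Reaching 1 ng/mL is realistic, with ion suppression from Triton your main obstacle.

1. Prepare 10% w/v Triton in cold water. Set up a C18 gradient that elutes the drugs before the surfactant, locating it by UV at 275 nm if possible. Divert it to waste and finish each run with a strong organic wash.
2. Thaw, mix and spin the plasma. Transfer 250 µL to a 2 mL tube and add 25 µL of internal standards, ideally isotope-labeled. Develop on pooled plasma.
3. Add 525 µL of 1 M ammonium acetate adjusted to pH 9.5 with ammonia, since these bases extract best uncharged. Add 200 µL of Triton stock and vortex.
4. Heat at 45 °C for 15 minutes. The mixture should turn cloudy.
5. Spin immediately for 10 minutes at 3,000 g or more. Expect a viscous bottom layer of roughly 100 to 200 µL.
6. Chill briefly on ice to stiffen it, then pipette off the water. Work in small batches, because cold phases gradually remix.
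7. Add 300 µL of acetonitrile, vortex and spin hard to remove the remaining protein.
8. Transfer the supernatant to an insert vial and inject 2 µL. If early peaks distort, dilute with water.

Next, compare 1, 2 and 4% Triton in triplicate, then pH and salt, keeping the least surfactant that gives consistent recovery. If you go above 10% w/v ammonium acetate (1.3 M final), check for a second aqueous layer beneath the surfactant and withdraw it by microsyringe before step 7, or it will dilute the extract.

Plasma spiked before versus after extraction gives recovery, and the latter versus neat standard gives matrix effect. Calibrate in plasma and check 1 ng/mL in six lots, aiming for bias and CV within 20%. If olanzapine is included, check its stability, as it oxidizes readily.

This procedure gives no net concentration, so test sensitivity on day one. If suppression defeats you, adjust the gradient, then try mixed-mode cation exchange to remove the Triton.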